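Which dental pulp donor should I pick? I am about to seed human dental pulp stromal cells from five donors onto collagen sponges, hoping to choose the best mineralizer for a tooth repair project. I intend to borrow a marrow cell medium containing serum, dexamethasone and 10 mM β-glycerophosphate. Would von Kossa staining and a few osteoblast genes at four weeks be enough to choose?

Check the phosphate supply before ranking anyone. In human marrow monolayers, β-glycerophosphate gives a level that collapses with each feed and recovers at a donor- and stage-dependent rate, while osteoblast genes change with dose. The 10 mM dose also gives extra mineral with a low calcium-to-phosphate ratio, probably through precipitation, and von Kossa stains it anyway. Your sponges may behave likewise.

For marrow cells, 3 mM sodium phosphate keeps the level steadier. Make it by blending dibasic and monobasic solutions to pH 7.4.

Results differ even among labs using marrow cells, so run a pilot with at least two pulp donors and unseeded sponges. Compare no added phosphate, 3 mM sodium phosphate, and 3 and 10 mM β-glycerophosphate. Assay the medium before and after feeds. At day 28, wash in Tris-buffered saline, extract in 1 M hydrochloric acid, and measure both ions colorimetrically, looking for a molar ratio near 1.63.

Adjust the dose if you find no mineral, a low ratio or deposits on unseeded sponges. Then choose your donor in whichever condition gives steady phosphate and bone-like, cell-dependent mineral.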